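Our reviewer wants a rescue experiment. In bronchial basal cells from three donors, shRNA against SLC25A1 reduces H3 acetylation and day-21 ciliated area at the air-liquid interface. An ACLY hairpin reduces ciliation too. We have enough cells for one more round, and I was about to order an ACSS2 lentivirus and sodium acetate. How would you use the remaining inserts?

Spend them on restoring citrate. ACSS2 raises total acetyl-CoA, but with acetate it will probably cost these cells even more cilia.

Basal cells import citrate poorly, so introduce SLC13A5 into the knockdown, grow it with and without citrate, and check that citrate accumulates inside. Expect partial rescue, and only with both. Alongside, compare hairpin-resistant wild-type SLC25A1 with transport-dead R282H at matched expression. Read FOXJ1 promoter chromatin on day 2 and ciliation on day 21.

Use spare inserts for ACSS2, including control cells. Failure there would not exclude an acetyl-CoA mechanism.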